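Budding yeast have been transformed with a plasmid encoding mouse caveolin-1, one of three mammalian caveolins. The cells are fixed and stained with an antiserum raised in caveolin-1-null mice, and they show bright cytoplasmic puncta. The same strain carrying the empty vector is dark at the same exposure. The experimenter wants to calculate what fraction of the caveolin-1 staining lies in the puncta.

Start from what contributes to a pixel. In a simple linear model, its intensity is I = B + k(T + rP), where B is background, k is a detection constant, T and P are the target and paralog abundances, and r is the relative reactivity toward the paralog. The target's share of the signal above background is therefore T/(T + rP).

Immunizing a knockout does not guarantee that r is zero, because tolerance to the remaining paralogs can fail. In cells with little target and plenty of paralog, rP can then supply almost the whole image.

These cells, however, are budding yeast, which have no caveolin genes of their own. The plasmid supplies the only family member, so P = 0 and the share is one, whatever the value of r. The dark empty-vector cells also show that unrelated yeast proteins contribute no appreciable staining.

Thus I − B = kT, and the ordinary measurement is valid. Estimate B from the empty-vector cells and subtract it from unsaturated images. For each cell, divide the summed intensity in puncta by the summed intensity of the whole cell.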